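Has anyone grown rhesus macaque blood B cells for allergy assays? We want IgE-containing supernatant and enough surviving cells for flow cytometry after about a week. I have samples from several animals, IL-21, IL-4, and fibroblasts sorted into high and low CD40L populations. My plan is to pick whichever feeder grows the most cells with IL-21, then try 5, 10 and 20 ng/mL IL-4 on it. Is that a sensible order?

Choose the feeder and IL-4 together, because adding IL-4 can change which feeder wins. Human B cells given IL-21 survive about equally well on high and low CD40L. Add IL-4, even at 1 ng/mL, and survival and yield can fall, especially on high expressers. Your plan could select the wrong feeder and then compare three harmful doses. The evidence is narrow even in humans, so treat this as a prediction to test in macaques.

Since you need IgE, begin with about 4,000 low expressers and 1,000 B cells per well of a 96-well plate. Maintain 10 ng/mL IL-21 and supply IL-4 once, on day zero, working upwards from 0.1 ng/mL. Skip IL-4 in any wells meant purely for cell production.

Here is how to check that choice.

1. Run every combination of IL-4 absent or present, low or high expression, and sparse or plentiful feeders. Replicate within each animal and randomise well positions. Without the IL-4-free wells, you cannot see what switching costs you.
2. On your real harvest day, record live B cells per well, percentage viability and secreted IgE.
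3. Assign −1 and +1 to each factor's levels and regress each readout on the factors and their interactions, keeping supported terms. For IL-4 (A) and expression (B), use y = b0 + b1·A + b2·B + b12·A·B. High minus low expression is 2(b2 + b12) with IL-4 and 2(b2 − b12) without it. A negative b12 means antagonism.
4. Graph individual wells, coloured by condition, and rank the feeders within each IL-4 group.
5. Tune the doses that matter using a three-level Box–Behnken design with quadratic terms, then repeat the winner in other animals.

Revisit the choice if you extend the culture. High CD40L tends to delay IgE secretion but can catch up or pull ahead by days 11–14.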